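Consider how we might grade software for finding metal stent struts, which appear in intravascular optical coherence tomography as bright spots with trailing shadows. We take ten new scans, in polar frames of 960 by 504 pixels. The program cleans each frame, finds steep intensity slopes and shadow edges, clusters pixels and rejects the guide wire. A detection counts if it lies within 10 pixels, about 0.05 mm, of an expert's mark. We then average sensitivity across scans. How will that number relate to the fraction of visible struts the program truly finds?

Let's start with the scale of the picture. We have 960 depth samples at about 5 µm each, and 504 lines around the circle. At a radius of roughly 1.5 mm, each line spans about 19 µm, so our tolerance is 0.05 mm in depth but nearer 0.2 mm sideways. A strut is roughly 0.1 mm wide, or five lines, and with about ten per frame, neighbours sit around 1 mm, or fifty lines, apart.

Could the expert's marks wander enough to spoil the score? They would have to be off by something approaching ten pixels. Metal gives a compact reflection with a sharp shadow, so we would expect clicks to vary by roughly two or three pixels, comfortably inside the window. Observers will disagree more about whether faint struts are there at all. But if the expert omits 5% of visible struts, and the program finds half of those against 93% of the rest, we report 93% when the truth is about 91%. That matters for a close contest between programs, but hardly changes our grade.

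Could we instead be collecting lucky hits? Ten windows of about 300 pixels cover under 1% of a 480,000-pixel frame. Detections concentrate along the wall, though, where the windows could cover roughly 40% of the circumference. Even so, a stray detection only helps if it lands beside a strut that was missed. With one stray and one miss per frame, that happens in at most about 4% of frames, adding around 0.4 percentage points. Neighbouring struts are also usually too far apart to share a detection.

So we should expect the average sensitivity to track the fraction of visible struts truly found, probably within a few percentage points for scans like these. We would report false positives alongside it, since sensitivity does not count them.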